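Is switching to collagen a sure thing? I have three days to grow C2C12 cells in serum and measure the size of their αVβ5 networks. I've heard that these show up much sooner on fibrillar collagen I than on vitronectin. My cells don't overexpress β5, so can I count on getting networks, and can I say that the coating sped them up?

The lack of extra β5 is the relevant detail, and collagen does give networks by three days without it. Claiming a speed-up is less safe. The coating is the likely cause, but vitronectin's roughly ten days isn't a like-for-like figure, and networks may appear there well before that. For that claim, seed one batch at equal density on both coatings and score the fraction of cells with networks at 24, 48 and 72 hours. For sizing, just use collagen, fix at 72 hours and outline by αV and stonin1. Measure clathrin separately, as it misses about four-fifths of the area.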